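Add anhydrotetracycline to a freshly inoculated E. coli culture, and this inducer can slow cells whose expression plasmid has no insert at all. Nobody knows why. Use those cells as your control, and a protein that really inhibits growth may escape notice.

Now take mice carrying a particular Atf4 allele, built for later deletion by the enzyme Cre. The inserted DNA spoils splicing, so the protein is missing beforehand, and deletion appears to have no consequence. The biology differs, but in both cases the setup has done the treatment's work in advance.

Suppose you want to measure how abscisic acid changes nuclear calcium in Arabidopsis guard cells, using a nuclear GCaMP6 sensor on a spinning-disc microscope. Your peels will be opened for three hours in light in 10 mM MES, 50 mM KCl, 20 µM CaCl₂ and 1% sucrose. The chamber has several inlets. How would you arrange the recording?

You must pick something to count as rest, and if your pick stimulates the cells, the hormone will have less to add. It is tempting to leave the opening buffer flowing. But that could be your induced empty plasmid, or your mouse without Cre: nuclei already active, baseline too bright, hormone response underestimated.

You couldn't guess the culprit from those analogies. With the red sensor NLS-R-GECO1, a mere 20 µM CaCl₂ produces nuclear fluctuations, even in 50 mM KCl. With your sensor that is a suspicion, so compare 45-minute recordings with and without calcium, including a vehicle switch. If omission brings quiet, open in full buffer, then record five minutes of baseline without added CaCl₂. Bring in 20 µM abscisic acid in that same solution, and make sure that wild-type cells still respond.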